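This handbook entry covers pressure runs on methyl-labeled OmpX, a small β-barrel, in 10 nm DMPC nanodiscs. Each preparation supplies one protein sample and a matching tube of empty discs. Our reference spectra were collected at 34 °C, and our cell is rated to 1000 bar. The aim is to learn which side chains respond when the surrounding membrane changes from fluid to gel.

1. Include the protein in your estimate, because it hinders chain packing. Use P ≈ 60(T − 25) + ΔP bar, starting with ΔP = 600–650, for temperatures of 25–35 °C. At 34 °C, lipid alone suggests 540 bar, but loaded discs should need nearly 1200, exceeding our rating.
2. Set the probe to 25 °C. Loaded discs should still start fluid, with a reachable midpoint near 600 bar.
3. Collect proton spectra of both tubes at 100 bar intervals, waiting 15 minutes each time. The gap between their acyl-chain intensity inflections is your actual offset. Measure it because the starting value rests on a single system.
4. Repeat slightly warmer, and with a low-melting unsaturated analog. True gelation moves to higher pressure in the first case and vanishes in the second.
5. Label phases using the OmpX sample's curve. Above its transition, write "outer lipids gelled, inner shells probably fluid-like," since that distinction comes from simulations.
6. Inspect fading methyl peaks for new partners, because gelation can transfer population into a slowly exchanging state.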